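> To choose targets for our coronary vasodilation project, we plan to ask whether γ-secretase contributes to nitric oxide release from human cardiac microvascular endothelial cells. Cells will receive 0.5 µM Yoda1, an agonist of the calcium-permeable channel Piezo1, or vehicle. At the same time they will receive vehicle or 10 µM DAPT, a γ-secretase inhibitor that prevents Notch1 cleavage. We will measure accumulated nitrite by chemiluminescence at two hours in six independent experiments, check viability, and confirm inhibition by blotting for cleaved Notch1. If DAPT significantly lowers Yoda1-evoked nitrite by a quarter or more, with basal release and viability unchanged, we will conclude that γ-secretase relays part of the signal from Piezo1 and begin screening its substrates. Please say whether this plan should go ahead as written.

Timing is the first thing to examine. Yoda1 raises calcium within seconds, and calcium and phosphorylation activate endothelial nitric oxide synthase within minutes. DAPT added simultaneously must first reach its target, while a route through Notch cleavage, transcription and new protein would probably need an hour or more. Accumulated nitrite retains the early output. If half forms before such a route contributes, a 25% overall reduction requires halving everything made afterwards. The design could therefore miss a slow contribution, although that would not invalidate a positive result, and cleavage products could act without transcription.

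A substantial reduction would nevertheless fit an action near the start of the pathway at least as well. Cell death is covered by the viability check, and general suppression of the synthase or assay interference should lower basal readings too, provided these are above background. Reduced Piezo1 activation escapes both controls. In static, unstimulated cells the channel is mostly closed, so impairing it could leave basal release untouched while lowering the evoked response.

The concentrations make this a practical concern. From general knowledge of Yoda1, 0.5 µM is submaximal, so there is little saturation to buffer a loss of channel responsiveness. DAPT is a lipophilic compound present at twenty times that concentration, and well above what is usually needed to inhibit its enzyme. It might interfere with channel activation directly, or γ-secretase activity might help keep the channel responsive. Neither is established here, but calmodulin responds cooperatively to calcium, so a modest fall in entry could remove a quarter of the nitrite. Cleaved Notch1 would disappear in either case. Every stated criterion could thus be met without γ-secretase relaying anything from Piezo1.

The plan should go ahead with one addition: measure Yoda1-evoked calcium with and without DAPT, using the same doses and simultaneous addition, through both the initial rise and the two-hour window. Lower nitrite with preserved calcium would reasonably support a downstream role and justify the substrate screen. If calcium falls too, the relay conclusion is unsupported and the screen should wait.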